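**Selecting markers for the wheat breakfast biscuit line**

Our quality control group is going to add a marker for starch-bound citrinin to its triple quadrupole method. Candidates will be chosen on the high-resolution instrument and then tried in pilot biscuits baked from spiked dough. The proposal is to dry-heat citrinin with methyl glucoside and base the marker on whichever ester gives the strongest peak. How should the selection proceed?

1. Generate candidates from starch, drying 100 mg with 200 µg citrinin and heating it uncapped for 60 minutes at 140 °C. Methyl glucoside depletes citrinin but offers only traces, if that, of identifiable conjugates to choose from.
2. Treat the residue with 100 µL heat-stable α-amylase in 2 mL water for 30 minutes at 95 °C. This frees pieces small enough for LC-MS.
3. Include heated starch given the same dose right before the enzyme, so that you can recognize any products of sample preparation.
4. Screen for positive ions at m/z 369.1544 and 531.2072, and proceed if they arise mainly from co-heating. The leading conjugates are missing both water and CO₂, so a list of intact esters would pass them by.
5. Digest pilot biscuits with amylase and then amyloglucosidase, which trims the sugar chains further. Start with the transition 369 → 207, since 369 dominates starch digests.
6. Take 369 forward as the candidate marker, reporting it semiquantitatively while there is no conjugate standard. Its performance with natural contamination is unproven, so evaluate it on such lots as the next stage.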